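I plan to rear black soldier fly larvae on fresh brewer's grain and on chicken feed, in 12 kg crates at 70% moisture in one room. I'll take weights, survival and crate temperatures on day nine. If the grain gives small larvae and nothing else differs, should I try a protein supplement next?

**Best answer:** First fill in the unobserved days, because differences that arise early can close before an endpoint. Cell biologists meet this when blocking protein synthesis holds back a transcript that later catches up, probably through stress signals and lost feedback, and so seems unaffected.

Your grain could heat and cool before day nine, and you would be supplementing a feed whose trouble might be temperature.

Substrates self-heat on their own schedules, sometimes over 20 °C apart despite matching at harvest. Record every core temperature at least daily from setup. If the grain runs hot, repeat both diets with and without cooling, holding ration, moisture and density constant, and confirm that the cooled curves match. If heat is responsible, the weight gap should shrink.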